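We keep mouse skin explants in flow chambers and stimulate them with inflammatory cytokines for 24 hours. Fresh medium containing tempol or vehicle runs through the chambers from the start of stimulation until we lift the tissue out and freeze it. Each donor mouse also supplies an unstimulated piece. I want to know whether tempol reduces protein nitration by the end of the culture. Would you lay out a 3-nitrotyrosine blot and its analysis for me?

Your planned harvest suits the question. In animals injected once daily, tempol clears between doses and the skin signal can rebound, which makes collection soon after injection necessary. Your explants receive fresh drug until they are frozen, so that clearance period is absent and a standard endpoint comparison will do.

1. Assign pieces from every donor to unstimulated medium, cytokines with vehicle, and cytokines with tempol. Keep tissue size, flow rate and solvent concentration alike.

2. End all cultures at 24 hours as intended. Remove excess medium and snap-freeze each piece promptly.

3. Disrupt the tissue in buffer with 2% SDS and protease inhibitors. Clear the lysates, and measure protein with a detergent-compatible assay.

4. Separate roughly 50 µg per sample. Put each donor's three conditions on the same gel so that differences between transfers do not masquerade as treatment effects.

5. Detect 3-nitrotyrosine and a loading control such as GAPDH within their linear ranges. Include a strip without primary antibody to reveal background from the secondary.

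6. Subtract background from the full lane and divide by the loading control. Nitration affects many proteins, so one band would represent it poorly.

7. Establish that cytokines with vehicle raise this ratio above the unstimulated value. If they do not, revisit the stimulation or the detection before judging tempol.

8. Compare tempol with vehicle within donors using a paired analysis. The number of mice is your sample size.

A decrease means that tempol lowered nitration under continuous exposure. That would fit with reduced peroxynitrite, though the antibody cannot identify the responsible species. If the groups are alike, report no detectable effect at this concentration and give the confidence interval.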